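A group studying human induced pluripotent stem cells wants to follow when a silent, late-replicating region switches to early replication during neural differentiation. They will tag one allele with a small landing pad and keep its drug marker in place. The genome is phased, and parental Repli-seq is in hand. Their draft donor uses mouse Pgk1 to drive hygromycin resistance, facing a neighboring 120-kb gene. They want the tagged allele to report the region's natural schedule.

Question 1: What should change in the donor, and why?

Answer: Replace mouse PGK with sequence-verified human PGK. The mouse promoter looks harmless, but in mouse embryonic stem cells it can advance a late domain even when driving a short marker. The tag could therefore create an apparently premature switch. Human PGK with a short transcript seldom disturbs timing in those cells.

Question 2: Is changing the promoter enough?

Answer: No. Human PGK can also advance timing when it drives a long transcript. End the marker with a polyA signal, turn it away from the long gene, and look for readthrough by allele-resolved nascent RNA sequencing.

Question 3: Can the group assume the revised tag is neutral in human cells?

Answer: They cannot, because the support comes from mouse cells and no universally safe expression level is known. At each stage, they should compute log2(early/late) in 50-kb bins and take (tagged allele minus homolog) minus the same difference in stage-matched parental cells. Multi-fraction Repli-seq helps reveal small shifts in very late regions. An advance beyond biological replicate variation calls for removing or redesigning the marker.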